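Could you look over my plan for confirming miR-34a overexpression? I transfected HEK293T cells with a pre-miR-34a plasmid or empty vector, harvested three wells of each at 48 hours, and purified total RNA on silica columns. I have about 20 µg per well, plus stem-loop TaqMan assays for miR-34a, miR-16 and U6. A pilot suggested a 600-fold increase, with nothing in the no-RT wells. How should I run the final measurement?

Stem-loop assays can detect DNA encoding the precursor, even with a TaqMan probe, and most of that signal appears only after reverse transcription, probably because the enzyme also copies DNA. Plasmid survives column purification, so your 600-fold increase could be inflated despite the empty no-RT wells.

1. Digest every sample, including the vector controls. Mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor, with water to 20 µL. Prepare a matching mock tube without DNase.
2. Hold both at 37°C for one hour. Add EDTA to 5 mM to protect the RNA, heat at 75°C for 10 minutes, and put them on ice.
3. Requantify, dilute to 2 ng/µL, and use 5 µL in each 15 µL reverse transcription.
4. Calculate ΔCt = Ct(miR-34a) − Ct(reference) for each tube. Inflation is about 2^(ΔCt treated − ΔCt mock), so a three-cycle gap would mean an eightfold overestimate. This comparison is your key check, because the error varies by assay and only a few have been examined. A result near one, within replicate error, makes digestion optional for this assay and sample type.
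5. Take RNA-free plasmid through everything with and without DNase. Signal that disappears with the enzyme confirms both susceptibility and successful digestion.
6. Report overexpression from treated RNA as 2^(ΔCt vector − ΔCt construct).

Titrate input around 10–20 ng and stay where ΔCt is constant. Higher amounts can depress the result against U6, and less so against miR-16. Target and reference may share a reverse transcription if it agrees with separate reactions, but mix the primers fresh to avoid false positives. Finally, make sure the assay targets the dominant 3′ variant, which may differ from the database entry. It will also detect variants differing by a nucleotide or two, so make no variant-specific claim.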